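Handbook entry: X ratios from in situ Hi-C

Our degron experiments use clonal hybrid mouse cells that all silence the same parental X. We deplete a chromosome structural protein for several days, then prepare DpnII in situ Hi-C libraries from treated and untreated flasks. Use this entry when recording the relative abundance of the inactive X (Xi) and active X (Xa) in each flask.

1. Keep only pairs joining different chromosomes, excluding X–X pairs. Within-chromosome pairs can inflate the Xi, and depletion may alter that inflation, so untreated controls cannot reliably cancel it.
2. Call each end's allele from its own variants, because its mate is uninformative.
3. Divide the Xi/Xa count ratio by the matching parental ratio of pooled, non-outlier autosomes to correct mapping bias. Equal abundance gives about 1.
4. Cross-check against genomic DNA, because the limited evidence comes from DNase Hi-C and the bias may differ with DpnII.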